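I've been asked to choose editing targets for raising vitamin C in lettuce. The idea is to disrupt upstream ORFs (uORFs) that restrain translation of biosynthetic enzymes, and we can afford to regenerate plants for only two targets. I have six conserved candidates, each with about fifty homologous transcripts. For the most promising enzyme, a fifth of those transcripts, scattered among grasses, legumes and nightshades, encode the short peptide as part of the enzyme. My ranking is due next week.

A true regulatory uORF can be joined to its enzyme in about a quarter of homologous transcripts, across distant lineages, through alternative splicing. Dropping candidates for that could cost me our best target.

I'll score fused / (fused + separate) for all six alongside known plant regulators, keeping values below 0.3 provided those controls pass. At 0.2, my favourite stays, though this rough filter proves no function.

Before committing to regeneration, I'll compare native and uORF-frameshifted leaders in reporters. I'll also inspect lettuce isoforms, because an edit could alter any fused enzyme too.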